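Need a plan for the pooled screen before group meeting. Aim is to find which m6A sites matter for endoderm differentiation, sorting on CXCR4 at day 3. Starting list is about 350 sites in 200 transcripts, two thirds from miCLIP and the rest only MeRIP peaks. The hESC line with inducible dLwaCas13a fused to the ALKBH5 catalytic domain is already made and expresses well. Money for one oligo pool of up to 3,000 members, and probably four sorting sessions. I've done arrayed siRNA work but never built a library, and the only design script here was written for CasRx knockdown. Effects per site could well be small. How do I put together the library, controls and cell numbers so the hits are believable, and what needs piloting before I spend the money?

Design the spacers to cover each methylated adenosine. With a short linker, this editor can fail from even a few nucleotides away, so you need single-base site calls. Pilot editing and the sort before ordering, then favour more guides per site, since effects may be small.

1. Test three or four guides at several confident sites by SELECT, with single-copy lentiviral delivery. Compare covering and flanking guides, as the narrow reach is not established at every site. Check that the editor stays on through day 3, and start doxycycline about two days before differentiation.
2. Use one sort to pilot timing and recovery, ideally with a guide that shifts CXCR4. If nearly everything turns positive, reduce activin.
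3. Trim to about 250 sites expressed in your cells, dropping MeRIP peaks you cannot resolve to one adenosine. Ten guides each, 300 non-targeting guides and 200 against unmethylated regions of the same transcripts make 3,000.
4. Replace the CasRx design rules with 28 nt antisense spacers and the LwaCas13a repeat. Stagger the windows so each contains the site, unless the pilot shows longer reach, filtering off-targets and U6-terminating T runs. Treat sites covered by the same guides as one target.
5. Transduce 10 million cells per replicate at an MOI of 0.3, and maintain at least 3 million.
6. Use the remaining sorts for three independent replicates, collecting the top and bottom 20%, ideally 3 million cells each. Keep unsorted samples and amplify all the sorted DNA.

Score sites with MAGeCK, requiring several concordant guides, though overlapping ones can share off-targets. Retest hits individually with SELECT and an inactive ALKBH5 H204A fusion, since binding alone can block readers and alter expression. If pilot editing is weak, test 20 to 30 sites in arrayed format instead.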